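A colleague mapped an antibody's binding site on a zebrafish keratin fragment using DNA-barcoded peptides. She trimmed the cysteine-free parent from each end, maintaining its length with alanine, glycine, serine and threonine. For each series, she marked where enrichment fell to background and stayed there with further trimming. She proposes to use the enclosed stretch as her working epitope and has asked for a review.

Her reading is sound. A loss of enrichment can mislead when an edit introduces a lone cysteine, which tends to lower the signal even outside an epitope. Neither her parent nor her padding contains one, so that concern does not apply. She also used sustained loss of binding to set the boundaries, which is the appropriate criterion. She should record the last residue that can be removed from each end while retaining binding, report the stretch between them as the working epitope, and proceed as planned.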